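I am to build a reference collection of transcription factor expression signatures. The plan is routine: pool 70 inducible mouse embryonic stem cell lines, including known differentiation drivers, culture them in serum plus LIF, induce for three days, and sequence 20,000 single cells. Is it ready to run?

I would be looking just once, well after the trigger. Anything short-lived can be replaced before such a look. Slow imaging likewise misses the seconds-long visits of PP7 protein to RNA in cells. Why it leaves so quickly is unknown, but the sampling problem carries over.

My short-lived objects are the differentiating cells, which divide less and die more while the others expand. The collection could list nearly every factor and still have its poorest signatures for the most powerful ones.

So it isn't ready. Those factors rewrite expression within 12–24 hours, and by day three their cells are depleted. I'll collect the main sample at about 24 hours, keep 72 hours as an optional addition for slow responders, and attach a cell count to each signature.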